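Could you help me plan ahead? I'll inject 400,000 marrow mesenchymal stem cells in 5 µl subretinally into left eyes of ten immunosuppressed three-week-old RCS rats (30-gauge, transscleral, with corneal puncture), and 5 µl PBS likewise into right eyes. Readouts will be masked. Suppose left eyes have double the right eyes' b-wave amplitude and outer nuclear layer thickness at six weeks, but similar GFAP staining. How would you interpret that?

The first thing I'd weigh is the injection itself. In RCS rats, a needle wound and temporary detachment can preserve photoreceptors by releasing survival factors and washing out debris, while 5 µl is also a large enough bleb to cause damage. However, your right eyes receive the same wound, corneal puncture and volume, within the same immunosuppressed animal. To explain a twofold difference, the surgery would have to be consistently and substantially different between sides. Handedness or reflux might contribute a little, but they are unlikely to double both structure and function across ten rats. Noting bleb size and haemorrhage at surgery will let you check.

I'd also consider whether local rescue could exaggerate the histology, since protection is usually strongest near the graft. That would matter if you compared the graft site with an arbitrary region of the control eye, so measure at matched distances from each injection. A doubled full-field b-wave, which sums activity across the retina, would argue against a small, favourably sampled patch being the whole effect.

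Similar GFAP staining doesn't conflict with rescue. Müller cells in both eyes are responding to inherited degeneration and surgery, and GFAP can remain high even when more photoreceptors survive.

I'd interpret your result as good evidence that the cell graft preserves photoreceptors and retinal function at six weeks beyond any effect of vehicle injection, with no detectable change in gliosis by GFAP. The thicker outer nuclear layer most plausibly reflects slowed loss of host cells. It wouldn't establish photoreceptor replacement, durability or an effect unique to mesenchymal cells, and trophic support and debris clearance would both remain candidate mechanisms. You can go ahead with the comparison as designed.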